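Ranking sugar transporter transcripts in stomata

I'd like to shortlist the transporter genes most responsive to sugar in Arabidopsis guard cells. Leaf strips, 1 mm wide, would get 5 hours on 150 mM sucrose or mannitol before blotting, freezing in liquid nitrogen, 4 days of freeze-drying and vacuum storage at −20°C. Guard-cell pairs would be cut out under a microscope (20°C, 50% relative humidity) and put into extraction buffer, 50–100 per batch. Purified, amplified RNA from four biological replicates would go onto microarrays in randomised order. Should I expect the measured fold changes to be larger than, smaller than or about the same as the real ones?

An array reports hybridisation of amplified RNA, so a fold change is distorted only by something that affects the treatments unequally or adds background.

RNA decay during dissection is one candidate. Freeze-dried tissue takes up some moisture at 50% humidity, but remains far too dry for efficient RNase activity, and extraction buffer inactivates the enzymes as it wets them. Modest fragmentation would affect a given transcript similarly in both treatments and largely cancel. Without a real sugar response, ratios would stay near one. A false response would require substantially unequal damage, which is unlikely with matched bench times.

Other signal could come from adhering mesophyll, but dissected pairs should be dominated by guard-cell RNA. Contamination would matter mainly for genes expressed far more strongly in mesophyll. Array background and cross-hybridisation between related transporters can also pull ratios towards one, chiefly for faint transcripts, while saturation can limit the brightest.

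The measured fold changes should therefore be about the same as the real ones for well-detected genes, allowing for the usual mild array compression. The design is suitable for shortlisting transporters that respond to sucrose relative to mannitol, with less confidence in the ranks of those near background.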